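Evidence that a process can begin overstates success when finishing requires something more.

In mice whose blood vessel linings cannot secrete Wnt, some liver cells still stain for the enzyme that makes carbon tetrachloride harmful. One would predict injury from a dose, yet none is detectable. Those cells possibly activate too little of the chemical.

In Arabidopsis, a second mutation can appear to cure a DNA repair defect, because chromosomes look whole in the first meiotic division. They then fragment in the second. Cohesion between sister chromatids probably hides the breaks until the sisters part.

**Exercise**

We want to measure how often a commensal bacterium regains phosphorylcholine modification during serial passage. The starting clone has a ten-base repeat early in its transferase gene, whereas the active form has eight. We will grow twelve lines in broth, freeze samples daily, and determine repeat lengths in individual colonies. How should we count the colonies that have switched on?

**Solution**

Recovery is to be inferred from its first requirement, which leaves every later requirement unchecked. A restored frame matches the stained cells and the whole-looking chromosomes. Modification matches actual injury and completed repair. Unlike the chromosome breaks, though, a defect here won't become visible by sequencing later. We must measure the product.

Ten bases can return to frame by losing two or gaining just one. Counting both routes could greatly exaggerate recovery.

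Gaining one gives eleven bases and an extra glycine, which in this transferase abolishes detectable modification. Why it does so is unknown. Count eight-base colonies as predicted ON, and tally each other in-frame length separately as unresolved. Assay colonies from several independent lines per length, with active and frameshifted controls, verifying the tract and the acceptor protein. Expect eleven to test OFF, and add a length to the switching count only if its product is consistently present.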